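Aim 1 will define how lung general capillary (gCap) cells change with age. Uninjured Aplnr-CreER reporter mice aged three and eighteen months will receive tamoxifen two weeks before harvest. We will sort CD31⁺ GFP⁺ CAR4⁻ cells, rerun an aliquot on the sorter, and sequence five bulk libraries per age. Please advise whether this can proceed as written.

Review: The sample is checked with the same markers that select it. Unwanted cells sharing those markers pass unseen, and if their numbers vary between groups, their genes appear regulated.

Labelled arterial and venous cells meet all your criteria, since CAR4 exclusion removes aerocytes. Recovering more of them from old lungs would read as capillaries losing their identity.

Please revise first. With this driver, about 4% of labelled cells in tissue lie in veins and arteries, so describe the sort as gCap-enriched. Pilot an additional CD157⁻ Kit-high gate at both ages, using fluorescence-minus-one controls, and validate it by depletion of Gja5 and several venous markers, including Amigo2, relative to the parent. Aged gCap cells can themselves upregulate Slc6a2 and Vwf, so neither alone proves carryover. Include age-matched sections or single-cell profiles to establish which cells express them.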